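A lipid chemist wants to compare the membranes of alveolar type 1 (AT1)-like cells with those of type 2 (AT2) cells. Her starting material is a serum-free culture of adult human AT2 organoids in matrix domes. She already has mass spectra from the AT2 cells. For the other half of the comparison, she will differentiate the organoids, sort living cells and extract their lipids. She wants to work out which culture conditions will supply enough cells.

Standard differentiation combines LATS inhibition with withdrawal of Wnt activators and growth factors, but can leave unhealthy organoids that resist intact dissociation. Consider how a sorted sample arises:

Yield = cells grown × fraction AGER-positive × fraction of those recovered alive and single.

Withdrawal favours the middle term while risking both others. Since AGER induction doesn't require it, add the inhibitor to complete expansion medium for seven days. Digest for up to thirty minutes, inspecting every four, and expect mixed, mostly transitional cells. The viability benefit is unquantified, so count live AGER-positive singlets per dome.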